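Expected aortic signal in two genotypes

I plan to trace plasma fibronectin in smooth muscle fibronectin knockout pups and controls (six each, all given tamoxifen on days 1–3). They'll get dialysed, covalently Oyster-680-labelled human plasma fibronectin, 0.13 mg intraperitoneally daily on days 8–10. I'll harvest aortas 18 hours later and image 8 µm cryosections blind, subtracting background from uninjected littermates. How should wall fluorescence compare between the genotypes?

An injected fibronectin molecule drains from the peritoneum through lymphatics and reaches the blood over several hours. There it joins the pup's own liver-derived fibronectin, which the smooth muscle knockout leaves intact. Some crosses the endothelium of the thin, growing aorta and meets smooth muscle cells that are actively building matrix. These bind it through integrins and stretch it into insoluble fibrils, and mouse cells readily assemble the human protein. After three doses and an 18-hour wait, much of the retained tracer should be in matrix, where it will stay during harvest and sectioning.

One concern is that knockout cells might need their own fibronectin to capture it. However, they retain their integrins and contractile machinery, and fibronectin-deficient cells can assemble supplied protein. Matrix laid down before tamoxifen also provides binding sites. Reduced competition from local fibronectin could raise incorporation somewhat, while a sparser scaffold could lower it, but neither implies a large difference.

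Another concern is that fluorescence could represent free dye or passive leakage, which uninjected littermates would not reveal. Covalent labelling and dialysis leave little free dye, and small labelled breakdown products should largely clear. Some soluble tracer will occupy the wall, but passive entry is also the normal first step towards incorporation. To dominate the comparison, this pool would have to rival three days of deposition, or the knockout endothelium would have to be markedly leakier. Neither is likely with a deletion directed at smooth muscle. A fibrillar pattern that survives washing would support incorporation, and labelled albumin would be needed only for a stronger claim about selective uptake.

Both genotypes should therefore show clear wall fluorescence above background, including in the media, at broadly similar intensity. A modest knockout increase is possible, but plasma fibronectin should enter the normal wall too.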